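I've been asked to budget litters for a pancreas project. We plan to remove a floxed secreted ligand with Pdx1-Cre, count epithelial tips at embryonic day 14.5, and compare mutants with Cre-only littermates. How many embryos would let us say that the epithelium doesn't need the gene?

Cre toxicity is the usual worry, but the Cre-only littermates cover that. What bothers me is that one tool is being trusted to change every cell. Any cells it misses keep working and shrink the apparent effect. Cultures given three plasmids show the pattern: for unknown reasons, many cells expressing one don't express them all, so a single marker overstates success.

Here my marker is the genotype. Undeleted cells could supply their neighbours with ligand, and more embryos would only measure a falsely small difference more precisely.

In lung, Wnt5a deletion with early Shh-Cre can leave branching normal while later Sox9-Cre reveals defects, probably because the first deletes incompletely. Labs' results vary, so for pancreas this is a suspicion that I must check. The first litters will go to an in situ probe within the floxed exon, scored cell by cell while tips form. I'll also budget for an independent epithelial driver, even a later one, and settle numbers afterwards. Until loss proves nearly complete, I can write only "no defect detected in this genotype at day 14.5".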